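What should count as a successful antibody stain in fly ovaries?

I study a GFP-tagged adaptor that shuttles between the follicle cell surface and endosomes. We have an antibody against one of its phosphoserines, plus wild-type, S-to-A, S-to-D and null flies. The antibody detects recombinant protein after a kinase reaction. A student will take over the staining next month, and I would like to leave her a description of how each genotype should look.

GFP reports all of the protein, while the antibody reports only the modified fraction, which may live elsewhere. If phosphorylation accompanies departure from the surface, the brightest wild-type GFP can go unstained in a perfect preparation. Meanwhile, some antibodies bind aspartate well. Phosphatases cannot erase that epitope, so S-to-D may stain where wild type does not.

Before writing her instructions, blot wild-type, phosphatase-treated, S-to-A and S-to-D proteins together. Many antibodies ignore mimics, but if yours detects S-to-D and barely sees the dephosphorylated and alanine forms, try that genotype as the positive for detection.

Next, stain ovaries with and without a treatment that holds the adaptor in endosomes, checking by GFP that it works. Treat S-to-A and null ovaries identically, removing any relatives that share the epitope. Measure intensity and GFP overlap separately at the surface and inside, and set cutoffs over independent runs.

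If these controls bear it out, tell her to expect S-to-D staining that follows GFP, internal staining in treated wild type, and no comparable gain in negatives. A blank wild-type surface is then acceptable.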